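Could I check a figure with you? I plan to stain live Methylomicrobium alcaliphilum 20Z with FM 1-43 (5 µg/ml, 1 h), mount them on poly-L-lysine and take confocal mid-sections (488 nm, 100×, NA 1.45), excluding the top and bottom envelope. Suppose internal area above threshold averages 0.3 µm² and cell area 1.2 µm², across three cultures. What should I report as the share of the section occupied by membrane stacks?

I'll follow the dye from the medium inward. FM 1-43 is dim in water and bright in lipid, so unbound dye contributes little. It binds the outer membrane, reaches the periplasm and enters the cytoplasmic membrane. Could it stop there and leave the stacks dark? It crosses bilayers poorly, so sealed internal compartments might be missed. But the stacks of type I methanotrophs such as 20Z are invaginations of the cytoplasmic membrane, giving it a continuous route, and an hour is ample for diffusion over these distances. Some dye could leave during mounting in dye-free medium, although stacked bilayers should remain brighter than cytoplasm unless washing is prolonged.

Next I follow the light into the pixels. Dye left in the envelope could be counted as internal, but taking mid-sections and excluding the top and bottom removes much of that, provided the peripheral rim is also outside the internal mask. Resolution is roughly 0.2 µm laterally and 0.5 µm or more axially, so individual membranes merge and patch edges depend on the threshold. A 0.3 µm² patch is about 0.6 µm across, large enough to measure, though not precisely. The area includes the spaces between lamellae, which is appropriate when I want the footprint of the stacks.

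Finally, both areas come from the same section, so I get 0.3/1.2 = 0.25. I would report that membrane stacks occupy about 25% of the mid-section area, measured as thresholded internal FM 1-43 fluorescence, giving the threshold method and the spread across the three cultures.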